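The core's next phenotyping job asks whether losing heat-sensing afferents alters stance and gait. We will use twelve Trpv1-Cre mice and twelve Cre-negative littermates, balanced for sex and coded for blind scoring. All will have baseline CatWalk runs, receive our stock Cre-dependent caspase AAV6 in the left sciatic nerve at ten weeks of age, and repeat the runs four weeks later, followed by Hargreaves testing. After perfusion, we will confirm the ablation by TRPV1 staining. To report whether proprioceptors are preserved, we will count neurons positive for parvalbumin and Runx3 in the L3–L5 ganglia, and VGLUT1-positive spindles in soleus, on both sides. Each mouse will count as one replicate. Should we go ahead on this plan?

The obvious worry with Trpv1-Cre is that it is expressed more widely in development than in the adult, so a genetic cross would kill neurons well beyond the heat-sensing population. That should not apply here. The caspase cassette arrives at ten weeks and can only recombine in cells making Cre from then on. I therefore expect proprioceptors and the motor neurons exposed through the sciatic nerve to be spared.

For a real gait effect to appear, the virus must reach enough of the right neurons and kill them in time. AAV6 delivered into the nerve is a reasonable route to small sensory neurons, and four weeks should be enough for expression and cell loss. Ablation will probably be partial, and saphenous input to the paw will remain. However, TRPV1 staining and Hargreaves testing will show whether we achieved both anatomical and functional loss, so we are unlikely to mistake a failed injection for an absent phenotype.

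Needle injury or viral toxicity could alter gait by themselves, but the Cre-negative littermates receive the same injection, and baseline runs account for existing genotype differences. Cre-independent leak could damage both groups, which the uninjected side should expose. Heat testing comes after the runs, so it cannot sensitise the paw beforehand.

I also considered whether the proprioceptor readout could falsely reassure us. Parvalbumin alone includes some cutaneous mechanoreceptors, but pairing it with Runx3 narrows the count appropriately. VGLUT1 labels the sensory endings, so a denervated spindle should not pass as intact, and soleus and L3–L5 both match the injected nerve. Twelve mice per group could miss a subtle change, which limits how strongly I would word a null result, but the mouse is the correct replicate.

I am fairly confident that the design answers the question, and we will go ahead as planned.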